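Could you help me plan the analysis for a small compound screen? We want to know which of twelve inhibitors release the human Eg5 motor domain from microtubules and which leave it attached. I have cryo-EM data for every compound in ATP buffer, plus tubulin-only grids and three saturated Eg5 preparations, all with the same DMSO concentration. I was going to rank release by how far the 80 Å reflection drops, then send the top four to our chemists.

Rank them by the motor density remaining on the filaments. An inhibitor could leave Eg5 attached but swaying, and just 10 Å of root-mean-square axial motion roughly halves that reflection. Dividing by the 40 Å line will not correct this.

1. Remove damaged microtubules, recording how many, then align and sum the remaining segments whatever their apparent coating.

2. Collapse each sum along the filament axis. Normalize to the tubulin wall within matched defocus and protofilament groups.

3. Integrate a broad outer band to get M, so that spread-out heads still count. Compute C = (M − M_bare)/(M_saturated − M_bare).

4. Bootstrap over micrographs and compare C with the range of your saturated preparations.

5. Now consult the reflection. Where it is weak, high C points to disordered attachment, whereas low C suggests release.

6. Before contacting the chemists, test apparent releasers and conflicting cases by co-sedimentation with identical compound, nucleotide and buffer. Include microtubule-free tubes. This check matters because C is largely untested and may overlook highly mobile heads.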